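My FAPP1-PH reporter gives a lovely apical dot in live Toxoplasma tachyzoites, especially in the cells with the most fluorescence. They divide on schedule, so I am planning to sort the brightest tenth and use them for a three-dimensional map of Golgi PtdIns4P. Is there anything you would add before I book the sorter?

Collect dim and middling fractions too. Plentiful FAPP1 can create that dot by causing undersized vesicles of dense granule cargo to clump near the Golgi, without slowing division. Your sort would enrich for this. Stain each fraction for GRA3 alongside parasites lacking the reporter, and judge granule distribution from that stain alone. Reject fractions with more clumping than the control. Build your map from those that pass, imaging FAPP1 live because fixation disperses it. Better still, switch to the lower-affinity GOLPH3 probe and put it through the same cargo check.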